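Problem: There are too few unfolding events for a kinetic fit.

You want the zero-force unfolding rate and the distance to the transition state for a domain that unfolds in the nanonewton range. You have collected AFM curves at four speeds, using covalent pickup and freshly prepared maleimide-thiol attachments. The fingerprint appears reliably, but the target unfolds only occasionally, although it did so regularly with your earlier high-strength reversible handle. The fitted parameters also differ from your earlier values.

**Likely cause.** The tethers may now be breaking before the target can unfold. Reversible pickup reloads surviving anchors, which is thought to strengthen them through force-assisted opening of the succinimide ring. Covalent pickup spends each tether in one attempt, before much hydrolysis can occur. You then see mainly the target's lowest unfolding forces, and collecting more curves will not remove that bias.

**Diagnosis.** Select single tethers with the correct fingerprint. At comparable loading rates, overlay their detachment forces on your earlier unfolding forces. If detachment overlaps or precedes unfolding, set the new fit aside.

**Remedy.** Collect the speed series again with the strong reversible handle. If covalent pickup is essential, use another anchor chemistry at both ends, or expose both conjugated surfaces to mildly alkaline buffer. Neither workaround is established for this purpose, and alkali can destabilize the target.

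**Verification.** Run treated and untreated preparations of one construct. Stronger tethers after hydrolysis implicate the closed rings, while no change suggests unfinished hydrolysis or a different weak link. Refit once tethers routinely survive beyond the target's unfolding range.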